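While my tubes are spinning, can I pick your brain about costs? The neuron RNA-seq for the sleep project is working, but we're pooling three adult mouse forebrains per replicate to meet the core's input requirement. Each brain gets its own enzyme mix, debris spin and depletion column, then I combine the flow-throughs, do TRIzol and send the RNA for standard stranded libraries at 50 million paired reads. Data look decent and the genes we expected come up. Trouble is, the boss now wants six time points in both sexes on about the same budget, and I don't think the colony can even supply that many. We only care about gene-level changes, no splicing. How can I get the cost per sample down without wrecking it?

I'd stop pooling and use one mouse per replicate with a low-input library prep. The core's input requirement is tripling your animals, enzyme and columns, which usually costs more than the library upgrade. Six time points, two sexes and four replicates would take 48 mice instead of 144.

- Ask the core about SMART-Seq or NEBNext low-input kits, which work from a few nanograms. If one brain gives tens of nanograms or more, price a 3' method such as QuantSeq or BRB-seq, which is often cheaper and suits gene counts. Adult neuron yields vary widely between labs and protocols, so measure yours before choosing.
- Drop to about 20 million reads, or 5 to 10 million for 3' libraries. Single-end is fine if it's cheaper.
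- Replace TRIzol with a micro column kit, with DNase and elution in about 15 µl, for more reliable recovery from small samples.

Pilot three or four single brains alongside diluted RNA from an existing pool, and check that your expected genes are still well detected. Individual mice vary more than pools, so put some savings into five or six replicates if the colony allows. If your core can't do low input, get an outside quote.

Balance sexes and time points across extraction and library batches, and use one method throughout. Keep the old pooled data as a separate comparison, since the method change could look like biology.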